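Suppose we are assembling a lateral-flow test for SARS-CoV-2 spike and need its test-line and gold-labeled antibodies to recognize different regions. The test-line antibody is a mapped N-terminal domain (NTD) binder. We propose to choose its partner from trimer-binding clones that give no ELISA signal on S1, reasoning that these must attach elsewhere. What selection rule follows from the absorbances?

Measure every proposed partner on isolated NTD before treating it as binding elsewhere. The need follows from how absorbance is generated.

1. A well gives signal when protein is present and displays the epitope in a form the antibody can bind.
2. NTD, S1 and trimer are separate preparations, so display on one does not guarantee display on another.
3. Hence a blank on S1 does not imply a blank on NTD. Antibodies that bind NTD and trimer while missing S1 exist, although the finding has yet to be established beyond one commercial set of the two fragments.
4. Selecting S1 negatives could therefore give us two NTD antibodies, which might compete on the strip.

So compare domains, subunits and trimer at equal molarity, by both coating and tag capture, with a control that binds NTD and S1. Treat a positive domain as a lead until knockouts and competition on the trimer agree. Choose a partner that is positively mapped to another region and binds trimer already held by the test-line antibody.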